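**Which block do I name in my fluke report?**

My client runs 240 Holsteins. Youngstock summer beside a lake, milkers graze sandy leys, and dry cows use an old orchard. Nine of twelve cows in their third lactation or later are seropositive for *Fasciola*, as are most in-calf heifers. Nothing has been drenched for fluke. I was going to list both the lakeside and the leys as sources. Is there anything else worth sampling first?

**Accepted answer**

Fluke antibodies can last for years in undrenched cattle, apparently because a handful of parasites outlive the rest. This can involve much of a cohort, so the lakeside alone might account for all nine cows.

Check each group's past grazing, then sample second-season heifers, first-lactation animals and your oldest cows ahead of turnout. Have the laboratory report S/P%, graph it by age, and run coproantigen or egg counts on the adults. A downward drift through moderate or low values, with hardly any eggs, fits lingering lakeside infection. Old cows that all read high, with strong antigen and several passing eggs, fit continuing exposure. Treat this as provisional, since field evidence is sparse and no dividing value has been validated.

Name the leys if cows that start negative seroconvert there. Rebleed them at housing and leave faeces until winter or spring, as antigen and eggs lag behind antibodies. Analyse any that visited the orchard separately, because they could have been infected while dry. If all remain negative, report low risk that season and recheck after a very wet year.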